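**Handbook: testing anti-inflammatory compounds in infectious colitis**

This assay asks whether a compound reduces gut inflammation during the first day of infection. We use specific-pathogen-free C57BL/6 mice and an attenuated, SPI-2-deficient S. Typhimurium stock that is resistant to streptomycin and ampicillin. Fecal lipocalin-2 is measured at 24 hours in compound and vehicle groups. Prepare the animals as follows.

1. Choose ampicillin for pretreatment. After the customary streptomycin, this mutant can colonize densely yet barely inflame the gut by 24 hours, despite intact SPI-1. The compound would have nothing to suppress. Ampicillin can give roughly 100-fold higher lipocalin-2.
2. Verify the stock's ampicillin resistance, because residual drug could suppress a sensitive inoculum.
3. Gavage every mouse once with 20 mg ampicillin sodium salt in 50 µL sterile water. Treat both groups alike, since pretreatment itself changes the readout.
4. Sample feces just before infection. Lipocalin-2 should be low or undetectable, so that existing inflammation does not confuse the result.
5. Infect orally with 5 × 10^7 CFU 24 hours after pretreatment, when the competing microbiota is depleted.
6. Check vehicle mice one day later for about 10^9 CFU/g feces, lipocalin-2 well above 200 ng/g and inflamed cecal sections. Counts alone cannot establish colitis.

Pilot these steps before testing compounds. The effect depends on the microbiota, and the supporting evidence is limited, so its size may differ in our colony.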